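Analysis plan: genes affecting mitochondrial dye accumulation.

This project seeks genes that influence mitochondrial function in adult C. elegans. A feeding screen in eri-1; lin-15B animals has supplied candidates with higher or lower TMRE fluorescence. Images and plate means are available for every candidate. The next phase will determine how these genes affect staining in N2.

We anticipate many attenuated effects and a small, distinct class with opposite signs. A shrinkage-only model would miss large reversals, so no candidate will be excluded for contradicting the screen. Support for this expectation is slight and comes from a different dye, so we will estimate the frequency directly.

Both strains will be assayed concurrently at matched stages, with a depolarized control. Effects will be log2(RNAi signal / strain-matched empty-vector signal), with two-sided 95% intervals across independent plates. We will plot N2 against the sensitized strain, showing identity and zero lines.

Intervals on opposite sides of zero will define a reversed hit. Hits with intervals on the same side will be retained or, if clearly smaller in N2, weakened. The remainder will be unresolved.

Reversals will be replicated independently and checked for arrest, reduced size and gut damage. We will then titrate the RNAi bacteria with empty vector in the sensitized strain. Recovery of the N2 sign will implicate depletion depth, and failure will prompt intestinal versus neuronal knockdown. Regulatory labels will await mutant or rescue evidence.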